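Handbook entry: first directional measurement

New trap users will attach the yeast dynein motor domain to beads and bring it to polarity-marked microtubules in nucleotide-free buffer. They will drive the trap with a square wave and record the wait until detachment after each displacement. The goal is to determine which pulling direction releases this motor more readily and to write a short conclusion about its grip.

1. Collect jump lifetimes in both directions at matched forces, because unequal loads would confuse the comparison.
2. Use the standard procedure without extra runs. Slow ramps are needed when an asymmetry might depend on protocol, as it does for the non-cross-linked mouse dynein stalk fusion, which looks asymmetric under jumps but not detectably so under ramps. The nucleotide-free yeast motor domain is already known to retain its asymmetry under ramps.
3. Convert lifetimes to release rates so the directions can be compared, and report the faster direction as this motor's weaker grip.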